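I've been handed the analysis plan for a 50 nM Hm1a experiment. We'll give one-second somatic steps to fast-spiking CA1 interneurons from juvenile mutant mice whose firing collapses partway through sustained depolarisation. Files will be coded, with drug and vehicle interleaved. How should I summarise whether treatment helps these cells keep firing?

Scoring bias is the familiar worry, but coded files deal with it. I do pause over driving the output directly, since that can hide an effect on earlier processing. Step counts can miss Hm1a, probably by bypassing dendritic amplification, when a fixed synaptic stimulus set to 50% firing would expose it in oriens interneurons and wild-type pyramidal cells.

For that to hurt me, the behaviour I care about would have to escape the step. Here the step provokes it: these cells fail during sustained firing, and long steps are a useful test of that failure. I'll keep them, calculate each cell's change in spike count at matched currents that cause collapse at baseline, and compare drug with vehicle, nesting cells within mice.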